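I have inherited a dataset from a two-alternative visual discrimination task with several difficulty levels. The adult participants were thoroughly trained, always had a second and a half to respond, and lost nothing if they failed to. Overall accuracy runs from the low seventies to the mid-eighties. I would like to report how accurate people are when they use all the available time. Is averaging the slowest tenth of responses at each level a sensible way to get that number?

That average will probably be too high, because it blends the last responses with earlier, better ones. A well-learned window can lead people to commit on ever thinner evidence, penalty or no penalty. Your difficulty levels may well converge near 50% at the limit, with the easiest dropping furthest.

Start by counting nonresponses for each person and level. Then model single-trial correctness against response time (RT):

logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0)

Restrict b1 to zero or above, and try a grid of breakpoints a, keeping the one with the smallest squared error. Set RT to 1.5 s in each fit and report the group mean accuracy with its confidence interval.

A pronounced fall to about chance, combined with very few nonresponses, points to a shrinking evidence requirement. A fall alone could reflect trial-to-trial variation in evidence quality.

Laboratories disagree on how general this is, and your endpoint is partly extrapolated. Make sure the slow RTs taper smoothly, and that the regression does not also reach chance on data simulated with fixed decision bounds.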